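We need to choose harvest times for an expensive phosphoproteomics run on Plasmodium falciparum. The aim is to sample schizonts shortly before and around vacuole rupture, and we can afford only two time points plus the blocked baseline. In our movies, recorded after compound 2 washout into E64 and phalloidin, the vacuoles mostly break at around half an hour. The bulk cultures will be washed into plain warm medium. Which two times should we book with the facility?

The usual approach is to place harvests around the event time in your movies, but those movies contain E64 and your flasks will not. E64 can delay vacuole rupture itself, to about twice the normal time from washout. Harvesting near half an hour could give you mostly free merozoites and debris.

Retime the event before booking. Hold schizonts in 1 µM compound 2 for 4–6 hours, matching the planned bulk hold, and wash into 37°C medium without E64. Film from a fixed start within 4.5 minutes until about 30 minutes after washout. Score the sudden loss of DIC contrast as merozoites become distinct and mobile. Count cells already burst as early events, and note how many never rupture.

Put the first harvest just before the cumulative vacuole rupture curve rises and the second near its midpoint. Confirm both with smears from a rehearsal at full scale.

Do not simply halve your existing times. Not every lab sees the same delay, so check yours with a separate E64 dish from the same culture.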